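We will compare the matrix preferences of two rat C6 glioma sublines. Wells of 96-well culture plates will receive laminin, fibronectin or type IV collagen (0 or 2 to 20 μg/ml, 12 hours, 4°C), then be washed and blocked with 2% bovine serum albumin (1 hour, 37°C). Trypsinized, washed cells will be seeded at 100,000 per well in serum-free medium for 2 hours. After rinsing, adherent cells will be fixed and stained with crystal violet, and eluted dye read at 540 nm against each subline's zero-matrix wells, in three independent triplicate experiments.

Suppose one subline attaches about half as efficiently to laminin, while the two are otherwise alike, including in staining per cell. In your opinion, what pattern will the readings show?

Albumin covers the whole surface of the zero-matrix wells and the gaps in coated wells, so any activity of its own would affect the comparison. It could carry adhesive contaminants or mask sparse matrix protein. To change the pattern, however, it would have to support attachment approaching that on laminin, or bury most of the coating. BSA is ordinarily poorly adhesive, and these large matrix proteins are adsorbed first. Both sublines meet the same block and are otherwise alike, while the zero-matrix wells measure its background. Those readings are best subtracted, since dividing by a small background magnifies noise.

Trypsin can clip adhesion receptors, and serum-free medium does not neutralise it. Washing removes most of the enzyme, however, and integrins generally remain functional after brief treatment. Any modest loss would be shared by the sublines and should not erase a twofold difference.

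Crowding deserves a rough calculation. A well offers about 32 mm², while 100,000 rounded cells of roughly 13 μm diameter cover about 13 mm². They can therefore reach the surface, although spreading could bring the best-coated wells close to confluence. That may compress the difference at the top of the curve, but erasing it would require even the weaker subline to fill the well throughout the coating range, which is unlikely. Dark eluates can be diluted into the reader's linear range.

The readings should show a selective laminin deficit. Zero-matrix wells should be low and similar, and signals should rise with coating concentration towards a plateau. The affected subline should give about half the background-subtracted absorbance of the other on laminin, possibly with a somewhat narrower gap at the highest coatings, while the two sublines' curves should overlap on fibronectin and on type IV collagen.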